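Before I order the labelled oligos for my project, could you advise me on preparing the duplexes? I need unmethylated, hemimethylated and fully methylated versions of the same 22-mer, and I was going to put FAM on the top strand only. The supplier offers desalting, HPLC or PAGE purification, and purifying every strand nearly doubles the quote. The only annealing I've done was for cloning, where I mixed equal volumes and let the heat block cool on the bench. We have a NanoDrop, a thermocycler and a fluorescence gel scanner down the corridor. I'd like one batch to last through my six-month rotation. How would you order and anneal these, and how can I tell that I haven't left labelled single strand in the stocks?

I'd order four strands: FAM top and unlabelled bottom, each with and without 5-methylcytosine. Get both FAM strands HPLC purified, since free dye and labelled truncations add background. Desalted bottoms are usually adequate at this length, though I'd purify both for close affinity comparisons. Ask for mass confirmation and at least 5 nmol delivered.

- Resuspend to about 100 µM in 10 mM Tris pH 8, 0.1 mM EDTA. Measure each on the NanoDrop using its own extinction coefficient, including FAM, because equal volumes rarely mean equal moles.
- Mix 10 µM top with 11 µM bottom in that buffer plus 50 mM NaCl, so any leftover strand is unlabelled. For the hemimethylated duplex, use the methylated top so the excess is unmethylated.
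- Heat to 95 °C for three minutes in the thermocycler, then cool at 1 °C per minute to 20 °C.

To check, run about 1 pmol of each beside the FAM strand alone on a cool 15 to 20% native polyacrylamide gel, and scan unstained. Keep tracking dyes in a spare lane, as they can obscure bands. You want one slower band, with under about 5% at the single-strand position. If there's more, add another 10 to 20% bottom strand and reanneal.

Small aliquots kept dark at −20 °C will easily last six months.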